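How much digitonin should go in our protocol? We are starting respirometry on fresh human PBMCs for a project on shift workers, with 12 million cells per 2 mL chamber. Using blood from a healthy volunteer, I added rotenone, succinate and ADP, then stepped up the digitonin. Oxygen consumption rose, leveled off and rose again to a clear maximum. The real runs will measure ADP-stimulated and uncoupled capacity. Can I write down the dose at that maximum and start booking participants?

**Best answer:** Hold off, because the top of that two-phase curve is an overdose for PBMCs. In a complete run, it pushes uncoupled capacity (E) below ADP-stimulated capacity (P), although the two should roughly match in healthy cells.

Give separate chambers one dose each below your peak, such as 2, 3, 4, 5 and 6 µg per million cells. Add it with pyruvate and malate and wait about 15 minutes. Read P after ADP, glutamate and succinate, then titrate FCCP for E. Subtract from both the rate left after rotenone and antimycin A.

**Keep the dose where E/P is nearest 1 and both rates are still high.** Too little digitonin keeps ADP out of some cells and lowers P. Too much lowers E first and then both rates, so a good ratio alone is insufficient.

Skip oligomycin and use small FCCP steps, since either reagent can depress E. The evidence comes from one laboratory, so confirm your choice on a few healthy donors, at the same delay after collection as your participants and within 24 hours.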